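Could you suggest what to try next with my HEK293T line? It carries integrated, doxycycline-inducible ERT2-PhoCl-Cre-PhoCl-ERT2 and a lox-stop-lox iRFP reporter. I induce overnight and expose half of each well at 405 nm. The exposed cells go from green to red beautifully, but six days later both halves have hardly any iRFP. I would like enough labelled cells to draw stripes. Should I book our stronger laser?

I would spend the time recloning. Your light already reaches PhoCl, and this flanked layout can change colour without recombining in stable cells. Needing two cuts may be responsible, although the evidence is thin and a shortened Cre N-terminus could also contribute.

First confirm that constitutive Cre switches your reporter. Then build Cre-PhoCl-ERT2-ERT2, with nothing ahead of Cre, its first 16 residues present, and about seven glycine and serine residues between the ERT2 domains. One cut now sheds both anchors. Keep both, because a single ERT2 is very leaky.

Sort the new line into dim and bright green populations before adding the reporter. Titrate doxycycline from 2 to 10 nM for just 24 hours to limit dark activity. Wash, then illuminate straight away, since the protein lasts only about a day. Try 0.5 mW/mm² for 30 seconds, three times at four-hour intervals.

After five to six days, score untreated, light-only, doxycycline-only and combined wells. Maximise (combined − untreated)/(doxycycline-only − untreated) while keeping enough iRFP cells to see your stripes.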